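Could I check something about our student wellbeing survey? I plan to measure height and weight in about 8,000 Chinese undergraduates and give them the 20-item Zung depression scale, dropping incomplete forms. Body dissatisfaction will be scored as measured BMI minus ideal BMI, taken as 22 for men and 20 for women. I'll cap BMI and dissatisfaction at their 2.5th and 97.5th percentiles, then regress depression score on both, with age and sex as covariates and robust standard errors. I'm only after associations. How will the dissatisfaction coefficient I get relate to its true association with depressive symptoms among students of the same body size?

A regression estimates the dissatisfaction coefficient from whatever variation in dissatisfaction remains once BMI, sex and age are held fixed. So let me see what remains here. Your score is BMI minus 20 for women and BMI minus 22 for men, which means that knowing someone's BMI and sex tells me their score exactly. Two women with a BMI of 24 both score 4, even if one is content with her body and the other is miserable about it.

That is perfect collinearity, and having 8,000 students can't overcome it. Without capping, your software would drop a term or refuse to fit the model.

Does the capping rescue it? If you cap each variable at its own pooled percentiles, the limits catch slightly different men and women, which breaks the exact relationship in the tails. The model may then run and print a coefficient. But that number would rest on a few hundred students at the extremes, and on where the caps happened to fall. It would reflect sex differences and curvature in the relationship between BMI and depression out there. Robust standard errors don't supply the missing information, and aiming only for associations doesn't help either.

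Your coefficient will therefore have no interpretable relationship to the true association among students of the same body size. It could have either sign, and could even be statistically significant, without telling you anything about dissatisfaction.

The fix is to measure something that can differ between students of the same sex and BMI. Ask each student for their own ideal weight and calculate a personal ideal BMI, or better still, add a validated body dissatisfaction scale. If the questionnaire can't be changed, report the association between BMI and depression score by sex, allowing for curvature, and leave dissatisfaction out.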